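About one millidalton can be all that separates two ions in dissolved organic matter. I've been reading how they merge into a symmetrical mass peak, which receives one formula while its phosphorus or chlorine compounds go uncounted.

Magnetic resonance has a similar problem. A peak that brain researchers call myo-inositol probably comes mostly from glycine in mouse lumbar cord, since the two resonate almost together. In both cases, one coordinate admits several occupants, and habit picks the name.

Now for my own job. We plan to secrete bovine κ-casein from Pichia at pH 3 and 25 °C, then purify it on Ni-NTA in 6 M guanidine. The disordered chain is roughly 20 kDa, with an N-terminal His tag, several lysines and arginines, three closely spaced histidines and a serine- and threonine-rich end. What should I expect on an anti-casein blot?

Gel position is my single coordinate, and "whole protein plus sugar" is the name I'd give any high band. A shorter chain with more sugar could sit there too, making me overestimate how much sequence I had recovered.

The reading can't tell me the size of the effect, but for this protein O-mannosylation can outweigh proteolysis. I should be ready for a band approaching 40 kDa that holds little more than half the chain. It may have no tag, since fragments can bind nickel even in guanidine, probably through clustered histidines.

I'll add an anti-His blot and a stained gel for small fragments, and Edman-sequence each major band. Until both ends are demonstrated, I'll record even the highest as "casein-reactive, possibly truncated".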